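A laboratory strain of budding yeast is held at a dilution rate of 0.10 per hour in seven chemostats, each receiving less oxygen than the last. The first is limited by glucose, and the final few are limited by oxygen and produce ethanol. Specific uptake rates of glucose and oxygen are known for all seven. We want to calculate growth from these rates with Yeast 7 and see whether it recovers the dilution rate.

Start with the cell's energy budget. With glucose uptake G and oxygen uptake O, a rough balance is

kμ + m = aG + bO,

where μ is growth, k is its effective ATP cost, m is maintenance, and a and b describe ATP gained through glycolysis and respiration. As O falls at constant μ, G must rise. This is why both uptakes are needed.

Now suppose the network contains a loop supplying extra energy L. The optimizer will use it whenever it helps, giving

μpredicted = (aG + bO + L − m)/k.

The excess is about L/k where energy restricts growth, and it fades where carbon becomes the restriction. Raising m, by contrast, charges every vessel. It cannot cancel an error confined to high G/O without spoiling other predictions, so L itself must be removed.

Yeast 7 has a growth-inflating loop through r_1117, a mitochondrial aspartate transport reaction assigned to Agc1. That protein is documented to transport glutamate and exchange it for aspartate, which does not support the reaction as modeled. Energy supply is the loop's probable role, and the budget above is only a sketch, but it gives the order of work.

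1. Fix r_1714 at −G and r_1992 at −O for each vessel.

2. Set the bounds of r_1117 to (0, 0) in all seven, retaining the true exchanger. This is the essential correction.

3. Maximize growth before and after blocking, and plot μpredicted − 0.10 against G/O. Improvement should be concentrated at high ratios.

4. If an excess survives, fix the worst vessel's growth at its optimum and minimize Σ|v| over all fluxes v. Useless cycles vanish, whereas those needed for that growth remain. Inspect very large internal and exchange fluxes.

5. Check the loop reactions against documented protein functions. Close unsupported ones singly, rerunning all seven vessels each time.

6. Only now adjust m, judging slope and residuals alongside any correlation. Because measured growth is constant here, the useful slope is that of residuals against G/O, which should be near zero.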